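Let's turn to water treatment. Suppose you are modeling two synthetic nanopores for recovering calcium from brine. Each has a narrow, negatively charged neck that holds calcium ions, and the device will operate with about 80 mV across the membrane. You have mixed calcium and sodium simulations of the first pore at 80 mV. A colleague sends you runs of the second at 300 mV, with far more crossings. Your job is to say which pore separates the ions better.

A crossing ratio belongs to a pore at a particular voltage. When selectivity comes from bound calcium blocking sodium, strong driving can erase it. In calcium channel models, doubling 100 mV can cost more than tenfold. So you cannot rank these pores yet. Multiply field by box height by any charge-scaling factor, set that effective voltage to 80 mV for both, and run longer to collect enough events. We don't know the threshold for synthetic pores, so keep the 300 mV runs separate and use them to check the voltage dependence.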